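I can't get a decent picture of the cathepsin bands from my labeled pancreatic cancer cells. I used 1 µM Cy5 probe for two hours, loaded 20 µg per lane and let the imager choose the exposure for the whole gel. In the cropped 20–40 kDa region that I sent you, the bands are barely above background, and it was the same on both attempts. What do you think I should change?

My best bet is that autoexposure is being set by something bright outside your crop, usually free probe at the dye front, the prestained ladder, or serum albumin near 66 kDa, which unquenched Cy5 probes can label nonspecifically. Check the uncropped image, then cut off the front, cover the ladder and any bright upper band, and expose manually for the 20 to 40 kDa region. Next time, run the front off and use a tenth as much ladder. If a 66 kDa band dominates, try washing the cells and labeling without serum.

If the bands remain faint, load 40 to 50 µg and try 2 to 5 µM probe, with an E-64d pretreated control.

To distinguish poor uptake from low activity, label lysate at pH 5.5 with 5 mM DTT, alongside macrophage lysate. Strong bands in yours suggest poor uptake, bands only in macrophages suggest low activity, and none in either implicate the probe or imager.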